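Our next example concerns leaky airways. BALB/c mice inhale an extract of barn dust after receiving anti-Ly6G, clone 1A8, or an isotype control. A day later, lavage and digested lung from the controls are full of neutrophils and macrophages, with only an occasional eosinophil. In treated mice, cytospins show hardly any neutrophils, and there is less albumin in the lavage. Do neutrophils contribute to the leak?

Ordinarily you confirm that neutrophils are gone and credit them with the change, which can mislead you when the antibody removes something else. That can happen in eosinophil-rich, type 2-inflamed lungs, where many eosinophils may express Ly6G. There you would count them and, if they fell, compare an eosinophil-directed depletion.

But look at our controls. Eosinophils are scarce in both airway and tissue, so there were hardly any to lose. We have confirmed neutrophil depletion by morphology, and we need no extra arm. Go ahead and conclude that neutrophils contribute to the leak.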